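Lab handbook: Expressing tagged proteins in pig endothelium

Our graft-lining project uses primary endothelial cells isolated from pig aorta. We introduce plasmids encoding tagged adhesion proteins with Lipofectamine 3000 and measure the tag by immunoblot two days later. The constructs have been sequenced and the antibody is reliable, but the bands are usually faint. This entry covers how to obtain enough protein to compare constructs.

1. Use only 2.5 µg DNA per million cells. Extra plasmid helps unreliably, probably because innate DNA sensing suppresses expression.
2. Just before lipofection, add 5 µM MRT67307 to the complete medium to inhibit TBK1/IKKε, the kinases relaying that signal.
3. Rinse off the toxic complexes by 4 hours and **replenish the inhibitor**, since brief treatment fails.
4. Wash it out at 24 hours, allowing a recovery day before harvest at 48.

Human aortic endothelium gives roughly four- to fivefold more protein. For pig cells, check by blotting a 0–5 µM titration.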